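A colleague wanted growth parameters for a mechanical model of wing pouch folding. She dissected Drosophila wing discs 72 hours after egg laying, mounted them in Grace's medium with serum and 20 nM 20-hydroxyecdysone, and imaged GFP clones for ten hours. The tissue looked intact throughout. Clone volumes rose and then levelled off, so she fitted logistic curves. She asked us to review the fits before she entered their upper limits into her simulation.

These fits could build a culture artefact into the model as a tissue size limit. The medium was developed mainly for older discs, and young ones can slow down in it while looking healthy. One suspect is extracellular adenosine, which can inhibit fly cell proliferation and which larvae remove with secreted deaminases.

Before simulating anything, she should culture sibling discs from dissection with either vehicle or adenosine deaminase (ADA) at 8.3 ng/ml. That takes 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. She should score late mitoses, including in unimaged discs to detect light damage. For growth, she should segment clones in three dimensions, average three consecutive frames per hourly volume, and plot ln(V₂/V₁)/(t₂ − t₁) against time.

If ADA prolongs growth, her upper limits depended on the medium, and the parameters should come from supplemented cultures. Otherwise, oxygen, compression and insulin signalling need checking next. Support for ADA is qualitative, so her own controls must show how much it helps.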